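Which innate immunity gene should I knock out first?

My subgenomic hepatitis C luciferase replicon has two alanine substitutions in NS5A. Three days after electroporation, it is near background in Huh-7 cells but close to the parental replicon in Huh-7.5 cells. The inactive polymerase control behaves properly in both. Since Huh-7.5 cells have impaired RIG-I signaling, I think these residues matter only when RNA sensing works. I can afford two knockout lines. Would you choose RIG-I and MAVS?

Spend a little of that money on sequencing the RNA in the Huh-7.5 cells first. Your model requires that it still encodes both alanines. With an error-prone polymerase, parental sequence can reappear and dominate within three days, even in a replicon confined to its original cell. Residues needed in both lines would then look like an immunity story. An inactive polymerase control never undergoes that selection, so its good behavior tells you nothing about it.

Set up another electroporation and freeze an aliquot of the transcript. Take RNA whenever you read luciferase, at about 4, 12, 24, 48 and 72 hours. After DNase treatment, amplify the NS5A site by RT-PCR, including a tube without reverse transcriptase. Sequence the transcript and each condition that gives light.

The crucial part is reading the chromatograms, as the called sequence hides mixed bases and partial reversion. For each base you changed, divide the parental peak height by the total of the peaks there. Sanger reads may overlook a share under 10 to 20 percent. Also measure replicon RNA against the inactive control. Unless it is clearly higher, surviving input can drown out new genomes, and you should use a later harvest or the negative strand.

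If the parental share grows, report reversion. The mutation is costly in Huh-7.5 cells as well, and the luciferase values do not measure its fitness. Redo the experiment from a newly picked, sequence-verified colony, because slight parental contamination gives the same pattern, particularly where several bases would have to revert.

If the site stays mutant, cover the remaining replicon with overlapping amplicons to look for compensation. With no changes and an early curve matching the parent, you can say these cells tolerate it. Then compare parental amplification in the two lines, since Huh-7 cells are often less permissive and could make a general defect look absolute.

Takeover is sparsely documented, and I cannot say how likely it is in your system. Order the knockouts once these checks support your premise.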